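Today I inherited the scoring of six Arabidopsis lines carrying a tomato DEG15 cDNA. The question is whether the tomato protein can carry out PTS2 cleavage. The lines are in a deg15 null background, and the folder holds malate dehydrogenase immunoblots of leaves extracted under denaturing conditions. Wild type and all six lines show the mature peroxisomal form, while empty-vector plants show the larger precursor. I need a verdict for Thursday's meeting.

The empty-vector plants still hold their malate dehydrogenase as precursor, and that is the lane I care about. Those leaves contain the plant's other proteases, yet the protein stays uncut without DEG15. Denaturing extraction also means that I am looking at what happened in the cells.

I would distrust this substrate if someone had mixed it with purified enzyme in a tube. Its junction yields to unrelated proteases and to DEG15 behaving as a general protease, so I would then insist on seeing thiolase and citrate synthase precursors processed. In a living plant, its maturation depends on DEG15, and these blots show that dependence directly.

I will therefore score them as a normal complementation experiment. I will line up each mature band with wild type, check the loading, and note any leftover precursor so that we keep the most fully rescued lines. I see no need to set up translation reactions. On Thursday I will say that tomato DEG15 restores processing of this PTS2 protein in Arabidopsis.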